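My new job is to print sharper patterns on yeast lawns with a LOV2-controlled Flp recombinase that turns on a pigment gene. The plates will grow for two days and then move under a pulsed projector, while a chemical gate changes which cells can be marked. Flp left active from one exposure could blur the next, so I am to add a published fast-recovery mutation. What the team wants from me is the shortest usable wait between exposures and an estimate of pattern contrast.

Both answers depend on how the mutant Flp actually behaves. Contrast comes first, because any cell that recombines during those two days passes the pigment on to its descendants, and no waiting time can undo that. In LiCre, the corresponding Cre fusion, fast and slow recovery mutations often cause strong dark activity in yeast, perhaps by destabilizing the dark fold. The picture is not consistent between labs, and Flp is another enzyme, so I have to check ours.

I will build several candidates and grow them beside the parent for the full two days at the same temperature. Each gets one plate with our intended projector pulses and one without. I will plate out cells from both, count pigmented colonies, and report the dark fraction separately. Leaky variants and those that ignore the light go no further. The lit and dark fractions of the rest give me a first estimate of contrast.

Next comes the wait. Dividing our present interval by the published speedup could make it much too short. LiCre with T418S still switches, but its inferred shutoff is no more than about twice as fast, although isolated LOV2, in a different assay, recovers over ten times faster.

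I will therefore compare the remaining variants with the parent at periods of 10 and 60 seconds, lit for 10%, 25% and 50% of the time. Quicker shutoff should appear as a deficit under sparse light that closes with more illumination. A constant deficit would suggest weaker Flp.

Then I will fit the deactivation rate k and the maximum reaction rate separately for mutant and parent. I will repeat this with one to four active subunits required, and compare the mutant-to-parent ratios. With exponential decay, about 5% of activated subunits remain after 3/k, so the slowest fitted k gives a cautious starting wait.

I will recommend a variant only if it keeps the background pale and shortens that wait enough to matter. Failing that, we print with the parent and longer pauses.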